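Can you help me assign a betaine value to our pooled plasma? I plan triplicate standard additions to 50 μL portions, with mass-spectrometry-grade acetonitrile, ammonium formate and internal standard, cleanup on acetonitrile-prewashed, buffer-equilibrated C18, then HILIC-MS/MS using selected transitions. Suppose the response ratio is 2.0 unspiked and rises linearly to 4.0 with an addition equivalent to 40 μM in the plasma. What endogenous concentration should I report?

Standard addition calibrates betaine in the plasma itself, so the unspiked response divided by the slope gives the endogenous concentration. Losses during cleanup and ion suppression affect native and added betaine alike, and the internal standard corrects for variation between portions.

Your ratio rises by 2.0 for 40 μM added, giving a slope of 0.050 per μM. The unspiked ratio therefore corresponds to 2.0 ÷ 0.050 = 40 μM, and the line crosses the concentration axis at −40 μM. Because the addition is already expressed as a plasma concentration, no dilution factor is needed. Report an endogenous betaine concentration of 40 μM, with the uncertainty from your triplicate fits.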